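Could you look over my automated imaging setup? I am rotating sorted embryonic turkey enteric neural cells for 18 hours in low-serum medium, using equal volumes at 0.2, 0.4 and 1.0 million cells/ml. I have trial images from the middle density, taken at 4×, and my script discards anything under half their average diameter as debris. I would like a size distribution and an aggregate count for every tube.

Most people would reuse those settings, expecting the densest tube to give aggregates at least as large. Plan for smaller ones, and many more. Your filter could delete them, inflating mean diameter and depressing the count.

First, pilot the two extremes. Size tends to fall above about 0.5 million cells/ml in quail, but the evidence is narrow and turkey may differ.

Next, set magnification and the debris rule on the densest sample, starting at 20× phase contrast. Inspect rejected objects by eye, give small or loose clusters their own category, and then freeze the rules.

Use the sparsest sample to set sampling. At four aggregates per field, you would need 13 fields to pass 50. Obtain totals by tiling whole samples.

Finally, check the cell balance. With negligible division and equal incorporation and packing, count multiplied by mean cubed diameter should scale with input. If diameters fall, your top tube should hold more than five times the bottom tube's count. Otherwise, search for missed clusters and dead or unincorporated cells. Repeat with fresh preparations.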